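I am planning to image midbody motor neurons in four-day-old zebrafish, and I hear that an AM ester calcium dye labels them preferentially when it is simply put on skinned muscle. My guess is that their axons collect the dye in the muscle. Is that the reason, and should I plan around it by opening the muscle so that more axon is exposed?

The preference is real: Rhod-2 AM, used as a proxy for the recording dye, labels around 85% of nearby motor neurons, with only about 5% of dyed cells lacking a motor neuron marker. Your explanation is possible, but so is diffusion straight into the cord, and neither changes the procedure. That coverage comes with the muscle whole, so opening it adds difficult surgery you can skip. Under anesthesia, take the skin off both midbody flanks, bathe for one hour in 50 µg/mL Calcium Green-1 AM for recording, and rinse thoroughly with Ringer's. Plan on removing skin only.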